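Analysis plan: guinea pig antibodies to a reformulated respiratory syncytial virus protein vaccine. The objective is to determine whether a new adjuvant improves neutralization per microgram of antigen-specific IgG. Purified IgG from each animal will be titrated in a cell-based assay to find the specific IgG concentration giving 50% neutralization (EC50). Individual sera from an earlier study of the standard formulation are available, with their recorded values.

The comparator will be a newly immunized group receiving the standard formulation on its original regimen. Potency per microgram can shift two- to threefold between cohorts given the same vaccine, and retesting old sera does not remove the gap. This is known from limited evidence in rabbits given a viral-vectored malaria vaccine. Guinea pigs and protein vaccines remain open cases and warrant the same precaution.

One batch of animals will be randomized to the new formulation, the standard formulation or a negative control, with identical intervals from last dose to bleed. Group sizes will reflect the spread of log EC50 and the smallest worthwhile difference. All samples will be assayed together on balanced plates. Animals not reaching 50% neutralization will be reported as lower bounds.

Earlier sera will form a separate, unpooled group. They will be checked against their recorded values for assay stability, and against the fresh standard group for a shift, which small groups may miss.

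The adjuvant will be judged on the concurrent groups' EC50 ratio, its confidence interval and their specific IgG levels.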